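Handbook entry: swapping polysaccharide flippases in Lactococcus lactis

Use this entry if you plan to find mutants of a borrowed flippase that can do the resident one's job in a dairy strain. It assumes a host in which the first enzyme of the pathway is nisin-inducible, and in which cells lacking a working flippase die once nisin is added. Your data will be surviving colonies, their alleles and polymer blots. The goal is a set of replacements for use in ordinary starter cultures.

Retransforming polymer-positive survivors is the usual confirmation, but it only proves rescue under induction. In pneumococcus, most Cps23BJ flippase variants confirmed that way fail with native pathway entry.

1. Use a strain with native entry and an inducible resident flippase, since starters have native entry.
2. Install each variant at the flippase locus with inducer present, so failures stay alive.
3. Spot dilutions on your starter medium with and without inducer, using resident and unmutated borrowed flippases as benchmarks.
4. Delete the inducible copy from uninduced growers, because it may leak.
5. Accept only variants that still grow and make polymer.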